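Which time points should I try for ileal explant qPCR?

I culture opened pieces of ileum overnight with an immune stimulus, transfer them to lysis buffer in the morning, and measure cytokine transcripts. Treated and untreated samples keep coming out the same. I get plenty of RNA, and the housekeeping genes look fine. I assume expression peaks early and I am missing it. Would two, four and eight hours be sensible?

Transferring the pieces after a whole night in culture leaves behind any villi that have come off. Those can be the only place where induction is detectable. The leftover wall provides ample RNA and housekeeping signal, so neither would alert you.

Before changing the timing, rerun the overnight experiment with a different harvest. Chill the plate, remove the tissue and rinse it gently with cold PBS. Use a wide-bore tip to gather that rinse, all the medium and a rinse of the well into one tube. Centrifuge at roughly 500 × g for five minutes at 4 °C. That setting isn't validated, so inspect the pellet for villi and spin longer if fragments still float. Lyse it straight away, and process the tissue as a second sample, since mixing them dilutes the signal.

When plating, match treated and untreated pieces from each animal for Peyer's patches, as villi from pieces carrying one can react more strongly. Work out 2^−ΔΔCq separately for each fraction and piece type.

If everything is still flat, try your earlier times and confirm that the stimulus is active.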